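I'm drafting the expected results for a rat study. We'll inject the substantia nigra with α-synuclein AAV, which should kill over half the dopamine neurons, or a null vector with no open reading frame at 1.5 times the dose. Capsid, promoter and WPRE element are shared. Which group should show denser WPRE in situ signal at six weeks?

Your groups differ in the very molecule that reports delivery. Whenever a manipulation touches the reporter, brightness can part company with the quantity reported. High peroxide doses dim a luminescent DNA damage sensor although damage signaling continues, possibly by oxidizing the light-producing system.

Here the reporter is RNA, and the null version probably lingers in nuclei or degrades sooner, mimicking poor delivery. Whether that outweighs dose and cell death can't be deduced, but limited evidence in this system says it does.

So predict denser, cell-filling signal from α-synuclein and weaker puncta from the null, without promising a fold difference. Write into the protocol that delivery will be judged by the territory containing labeled cells across serial sections, isolated puncta included. If you need to quantify delivery, measure tissue vector DNA before neurons start dying.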